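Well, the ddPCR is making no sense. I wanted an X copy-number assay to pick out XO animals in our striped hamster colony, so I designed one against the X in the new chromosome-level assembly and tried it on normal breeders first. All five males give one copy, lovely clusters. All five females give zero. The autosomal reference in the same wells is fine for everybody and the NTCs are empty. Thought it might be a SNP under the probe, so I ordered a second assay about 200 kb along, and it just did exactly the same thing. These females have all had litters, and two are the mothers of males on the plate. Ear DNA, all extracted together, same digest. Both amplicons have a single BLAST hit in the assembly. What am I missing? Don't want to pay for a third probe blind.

My best bet is that both assays are detecting the Y. One copy in every male and none in females is exactly the Y pattern, and those sons got their X from mothers who score zero. An assembly from a male can have megabases of Y sequence joined to the X, even if it lists no Y, so moving 200 kb could leave you in the same block. The scaffold could also be mislabelled. A single BLAST hit only shows that the sequence is unique in that assembly.

Before ordering, check the assembled animal's sex and map male and female genomic reads, public ones if available. Plot normalised depth in windows along the scaffold, where a switch locates the misjoin. True X has twice the depth in females as in males, while female depth below about 30% of male depth suggests Y. Mismapped X or repeat reads can push real Y above that, so a higher ratio wouldn't overturn your ddPCR. Without reads, align the region to the Chinese hamster and mouse X, and look for nearby Y genes such as Ddx3y, Uty or Kdm5d.

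Then redesign within a conserved X gene with no Y partner, such as Ar or Hprt1, using an intron or exon-intron boundary to avoid processed pseudogenes. If you have reads, check for twofold female depth there. Test the primers alone with EvaGreen ddPCR on the same ten animals, and buy the probe once females give two copies and males one.

Keep an existing assay as your Y marker. An XO animal should have one X copy and no Y signal.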